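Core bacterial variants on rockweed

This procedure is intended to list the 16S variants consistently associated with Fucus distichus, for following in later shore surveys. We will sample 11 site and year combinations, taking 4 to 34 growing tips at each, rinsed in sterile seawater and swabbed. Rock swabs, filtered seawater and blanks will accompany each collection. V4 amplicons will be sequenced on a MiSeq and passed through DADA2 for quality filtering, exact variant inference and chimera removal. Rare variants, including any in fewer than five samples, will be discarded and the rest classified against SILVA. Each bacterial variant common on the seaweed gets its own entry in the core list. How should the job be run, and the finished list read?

I'd first consider whether errors from one abundant bacterium could create several core entries. At roughly 0.1 to 0.5% error per base over 250 bases, many raw reads contain mistakes, but each particular error is usually a tiny fraction of its parent. DADA2 models exactly this. A survivor would also have to pass chimera removal and recur across many tips, so artefacts should add little. Differing 16S copies within one genome can survive, but they are real variants, which is what you are listing.

Host and diatom organelle sequences could also use up reads. Even losing half of an illustrative 20,000 leaves about 100 for a variant making up 1% of the bacteria, so common variants should remain detectable.

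Run it as planned, trimming primers, learning errors separately for each run, removing chloroplast and mitochondrial assignments, and checking blanks. Calculate prevalence within each site and year so that collections of 34 don't outweigh those of four, and use rock and seawater to mark which variants are enriched on Fucus. Read the list as real, consistently associated sequences that you can follow with the same primers and trimming. Keep close relatives as separate entries, without treating the total as a species count.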